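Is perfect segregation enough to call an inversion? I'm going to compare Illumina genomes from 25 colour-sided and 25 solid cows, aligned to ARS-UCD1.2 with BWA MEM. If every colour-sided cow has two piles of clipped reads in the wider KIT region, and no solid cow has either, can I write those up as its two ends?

No. In this region, a single segment that the reference lacks can generate both piles, one at its real location and one on intact DNA. Both segregate perfectly because their reads come from the same allele.

Amplify across each pile by long-range PCR in cows of both genotypes, ideally homozygotes, and sequence the products with long reads. Add any recovered segment to the reference at its true position and remap all 50 cows, which should largely clear the piles it caused. Write up only the breakpoints that the spanning sequences show.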